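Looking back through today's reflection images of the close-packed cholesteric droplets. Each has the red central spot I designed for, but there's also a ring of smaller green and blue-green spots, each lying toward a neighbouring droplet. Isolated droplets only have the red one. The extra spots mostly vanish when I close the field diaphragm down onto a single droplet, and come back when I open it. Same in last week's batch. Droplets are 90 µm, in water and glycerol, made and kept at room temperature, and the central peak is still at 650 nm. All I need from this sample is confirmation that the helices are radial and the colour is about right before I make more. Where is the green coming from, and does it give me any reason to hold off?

The green is light passed between neighbouring droplets, usually called photonic cross-communication, and it's no reason to hold off.

Light striking a droplet where its helix is tilted about 45° to the illumination is reflected sideways into a neighbour, which sends it back up into the objective. Bragg reflection shifts to shorter wavelengths at oblique incidence, so a 650 nm mixture gives blue-green to green spots, with the exact shade depending on refraction and the range of illumination angles. That's why each spot faces a neighbour and isolated droplets have none. Closing the field diaphragm stops light reaching the neighbours, so you've already done the usual test.

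The pattern also supports the structure you wanted. A sharp, centred red spot with regular spots toward the neighbours is just what radial helices produce, and the central peak at 650 nm confirms the colour. Go ahead and make more with the same recipe, and keep the diaphragm closed around one droplet when comparing spectra between batches, so the green stays out of the measurement.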